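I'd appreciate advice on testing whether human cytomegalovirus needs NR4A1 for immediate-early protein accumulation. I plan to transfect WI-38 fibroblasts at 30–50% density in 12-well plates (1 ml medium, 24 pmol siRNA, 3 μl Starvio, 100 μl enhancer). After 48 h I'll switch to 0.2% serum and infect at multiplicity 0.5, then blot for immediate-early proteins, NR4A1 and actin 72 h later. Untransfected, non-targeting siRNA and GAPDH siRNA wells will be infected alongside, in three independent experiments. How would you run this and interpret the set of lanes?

The main competing explanation for weaker viral bands is that transfection has damaged the cells. Your siRNA is at roughly 22 nM, a moderate dose, and the non-targeting wells receive the same reagent and RNA load. General transfection toxicity would therefore appear as a difference between untransfected and non-targeting lanes, and could not explain a further drop with NR4A1 siRNA. It would only defeat the experiment if severe enough to leave little signal in either, which is unlikely under these conditions.

That control does not cover effects specific to the NR4A1 sequence, including off-target silencing or reduced growth. Cell loss would need to be substantial to explain a large actin-normalised decrease, and should be evident from the monolayers and protein yield. A second, independent NR4A1 siRNA is the simplest confirmation of a positive result.

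Timing mainly limits the wording of your conclusion. By 72 h, IE2 abundance partly depends on viral DNA replication, so the blot measures accumulation, as you intend, without identifying which step is affected. A 12–24 h sample would help if you later want to address initial expression.

I would run it as planned, replacing the transfection medium before infection, checking that densities are similar and giving every well the same inoculum. Load equal protein, keep exposures unsaturated and also probe for GAPDH. Untransfected and non-targeting lanes should look similar. The GAPDH siRNA lane should lose GAPDH while retaining NR4A1, confirming delivery, but it should not be your baseline because glycolysis supports infection. If NR4A1 is clearly depleted and immediate-early proteins fall relative to the non-targeting lane, conclude that NR4A1 supports their accumulation. Unchanged viral bands despite strong depletion argue against a major requirement, whereas poor depletion leaves the question open.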